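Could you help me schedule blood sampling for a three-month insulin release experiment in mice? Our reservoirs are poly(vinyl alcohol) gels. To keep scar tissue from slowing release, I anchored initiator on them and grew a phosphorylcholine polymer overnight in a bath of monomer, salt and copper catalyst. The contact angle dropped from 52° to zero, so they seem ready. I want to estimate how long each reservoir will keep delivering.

First remake the coating with free, sacrificial initiator, using 50 mM against 500 mM monomer. Chain length is roughly conversion × [monomer]/[free initiator], giving about ten units at high conversion. Your bath permits micrometre growth, which can wet perfectly while roughening the gel and provoking far more fibrosis than no coating. Your release curve could then reflect transport through scar. Confirm surface phosphorus and roughness no greater than bare gel, expecting little change in contact angle. Then sample frequently at first and weekly thereafter. Protection over three months is unproven, so finish with capsule histology against bare reservoirs.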